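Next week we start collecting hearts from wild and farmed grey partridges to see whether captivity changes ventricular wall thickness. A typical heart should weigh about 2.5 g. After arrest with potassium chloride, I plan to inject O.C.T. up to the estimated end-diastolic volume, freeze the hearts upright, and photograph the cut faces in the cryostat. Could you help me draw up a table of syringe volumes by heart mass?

Build the table around roughly a third of the volume you intended. An end-diastolic fill risks splitting the right free wall in the freezer, and so does one stroke volume. The likely reason is that O.C.T. swells just as the thin muscle becomes rigid, so inspecting the heart after injection will not warn you.

Put heart mass in grams, M, in your first column. In the second, calculate stroke volume in millilitres as 0.175 × M^1.05. Halve that in the third, which is the amount to inject into each ventricle. Your 2.5 g heart has a predicted stroke volume of 0.46 mL and should get 0.23 mL per ventricle. If you overshoot, remove the extra before freezing.

Half is a practical choice that has not been optimized, so rehearse on spare hearts. Go lower if you find tears or escaped medium, and rule out leakage before topping up collapsed chambers. Apply your final fraction to wild and farmed birds alike. Leave out torn hearts, and avoid presenting the measurements as living end-diastolic thicknesses.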